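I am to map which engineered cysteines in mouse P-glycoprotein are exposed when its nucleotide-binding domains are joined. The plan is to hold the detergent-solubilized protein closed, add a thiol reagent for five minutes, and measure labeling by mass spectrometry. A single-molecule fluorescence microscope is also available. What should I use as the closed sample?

Label accumulates during any opening, so I need persistence, which closed structures can't show. Swapping the catalytic glutamate for glutamine traps TmrAB, yet leaves tethered bovine MRP1 reopening after its usual half minute in room-temperature detergent. My protein needs checking. With vanadate it looks mostly open by low-resolution cryo-EM, though EPR disagrees.

I'll measure closed occupancy and dwell by FRET for the mutant, vanadate-treated wild type and untrapped wild type. I'll label only a mostly closed candidate that clearly outlasts the untrapped protein and holds for five minutes.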